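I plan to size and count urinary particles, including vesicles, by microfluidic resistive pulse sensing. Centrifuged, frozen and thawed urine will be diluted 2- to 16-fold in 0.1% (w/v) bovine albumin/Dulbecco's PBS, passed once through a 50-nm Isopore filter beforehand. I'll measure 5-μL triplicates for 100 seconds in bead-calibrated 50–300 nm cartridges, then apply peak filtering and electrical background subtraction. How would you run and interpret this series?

Let's start with what the pore sees. Anything that displaces enough electrolyte gives a pulse, whether it came from urine or diluent. Albumin monomers, at about 7 nm, are too small, but albumin solutions also contain aggregates. One pass through a 50-nm filter can let through those near the pore size, and more can form during filtration and mixing. These give real transit pulses, so peak filtering and electrical background subtraction will leave them in.

Would there be enough to matter? We have 1 mg/mL albumin, and a 60-nm aggregate weighs roughly 10⁻¹⁶ g. Just 0.01% of the protein in that form gives about 10⁹ particles per mL. Urine varies widely, but might supply roughly 10⁹ to 10¹⁰ per mL in our window. At 16-fold dilution we add fifteen volumes of diluent to one of urine, so a diluent with only 7% of the urine's particle concentration doubles our answer. We can't know the actual background without measuring it, but there is very little margin.

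Now we write the measured concentration as U/D + B(1 − 1/D), where U is the urine concentration, B is the diluent background and D is the dilution factor. Multiplying back by D gives U + B(D − 1). We should therefore expect raw counts to level off towards a floor, while the apparent urine concentration climbs with dilution, especially at the smallest sizes.

So we should add diluent-only blanks from the same batch, handled and analysed identically, and run them before using any urine. Then we plot measured concentration against 1/D over a fixed size window. The intercept should match the blank, and the slope plus intercept gives U. We subtract the diluent's share in each size bin and rely on dilutions well above the blank whose corrected values agree, probably 2- and 4-fold. If the blank rivals those too, we need cleaner diluent, for example by 100-kDa ultrafiltration or by substituting a validated protein-free wetting agent. We report the result as total particles in that window, since the pulses don't identify vesicles.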